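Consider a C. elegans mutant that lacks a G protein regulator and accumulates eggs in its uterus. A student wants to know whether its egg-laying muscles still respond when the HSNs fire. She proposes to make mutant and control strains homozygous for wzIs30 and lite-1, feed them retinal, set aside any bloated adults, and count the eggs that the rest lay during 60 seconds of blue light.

**1. Both strains have the same transgene. Why could a low mutant count still mislead her?**

Some wzIs30 homozygotes have malformed HSNs, and a small percentage visibly retain eggs. Heterozygotes have normal-looking HSNs, a contrast noticed at the bench but not counted. Whether any mutant is more vulnerable is unsettled. If hers is, the matched control will not cancel the damage, and she could blame signaling for a developmental fault.

**2. Does removing bloated adults solve this?**

That screen is workable for other genotypes, but her mutation itself causes retention. She cannot tell which cause bloated a given worm, and would discard the phenotype she wants to study.

**3. What should she assay?**

She should use heterozygotes, since one copy reliably drives laying in controls. Each genotype needs a homozygous transgenic strain and a nontransgenic strain, both homozygous for lite-1 and, for the mutant, the regulator mutation. She should mate transgenic males to nontransgenic hermaphrodites anew for each experiment, move fluorescent late L4 daughters onto retinal, and stimulate them 24 hours later, bloated or not.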